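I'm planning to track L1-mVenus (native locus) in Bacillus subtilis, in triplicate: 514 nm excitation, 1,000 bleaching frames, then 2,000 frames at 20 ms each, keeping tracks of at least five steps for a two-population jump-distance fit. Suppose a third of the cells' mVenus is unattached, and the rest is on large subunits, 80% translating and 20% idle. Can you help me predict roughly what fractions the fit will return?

Your fit counts only molecules that survive detection and linking, so the question is whether free mVenus does so as well as L1-mVenus. If it did, it would join the fast class and you would get about 53% slow and 47% fast. Sharing a fluorophore does not make their detection equal, though.

Free mVenus diffuses at roughly 5–10 µm²/s, moving about 0.6–0.9 µm in 20 ms, nearly the cell's width. With continuous exposure it smears into background, and it will rarely give six consecutive linkable spots. Large subunits, at roughly 0.05–0.4 µm²/s, move about 0.06–0.2 µm and remain trackable. Even if free protein yielded usable steps a tenth as efficiently, it would contribute only about 5% of the data.

The same filter slightly favours translating over idle subunits, since the latter blur more and leave focus sooner. With a linking radius around 0.5 µm, I would expect that to cost only a few percentage points.

Expect roughly 80% slow, translating subunits and 20% faster, idle subunits, give or take several points. The unattached third should mainly add haze, so these fractions describe subunit-bound L1 rather than all the mVenus in the cell.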